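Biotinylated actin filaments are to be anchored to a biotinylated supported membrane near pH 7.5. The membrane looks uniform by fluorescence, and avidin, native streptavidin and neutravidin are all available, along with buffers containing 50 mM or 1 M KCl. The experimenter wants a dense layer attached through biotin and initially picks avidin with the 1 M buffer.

**What is likely to happen?**

Few filaments will attach. Salt screens the attraction that brings negative actin to positive avidin, so biotin seldom reaches its pocket.

**Which combinations should work?**

Use 50 mM KCl with avidin to preserve attraction, or 1 M with acidic native streptavidin to screen repulsion. Neutravidin accepts either. These pairings are largely qualitative, so confirm coverage by imaging.

**Does a dense layer prove attachment through biotin?**

No, that takes a separate control with biotin-blocked linker. If it retains many filaments, switch to neutravidin.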